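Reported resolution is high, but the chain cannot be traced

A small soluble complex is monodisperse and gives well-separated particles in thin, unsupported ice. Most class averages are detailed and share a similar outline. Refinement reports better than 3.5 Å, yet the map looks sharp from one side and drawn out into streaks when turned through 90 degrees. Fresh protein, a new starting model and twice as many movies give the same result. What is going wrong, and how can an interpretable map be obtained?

This is almost certainly preferred orientation. The complex probably sticks to the air-water interface with one face, so missing views leave the map smeared along the dominant viewing direction. The global FSC is flattered by the well-sampled directions, and more movies only add the same view. Confirm it with the angular distribution plot and a directional FSC, using 3DFSC or cryoSPARC's Orientation Diagnostics.

First, spend a day checking whether rare views are being discarded, since side views can be small and faint. Repick with a permissive blob picker or Topaz, clean by heterogeneous refinement rather than strict 2D selection, and thin out the dominant view. This can rescue a mild bias, but neither processing nor sharpening can supply views that were never recorded.

The most direct option with the existing grids is to collect at 30 to 40 degrees of tilt, favouring 40 for a severe bias. Use gold foil grids to limit motion, estimate CTF in patches, and refine per-particle defocus. Expect some loss of contrast from the longer path through the ice. Merge with the untilted data without letting those particles swamp the new ones, and regenerate the starting model. Tilting only partly fills the gap, so try to correct the sample before another long collection.

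If protein is plentiful, screen detergents, because they may remove the cause. Try 4 to 8 mM CHAPSO, about 0.005% LMNG or 0.01 to 0.05% fluorinated octyl maltoside, added just before freezing. CHAPSO in particular often needs several times more protein, commonly 5 mg/mL or above. Slightly thicker ice is also worth sampling. When concentration is limiting, graphene or graphene oxide is a better option, as it needs much less protein and often favours different views. Another, at about 0.4 mg/mL protein, is 200 µM of a lysine-rich, 21-residue cryo-EM additive peptide resembling the cyclin B1 amino terminus, which may compete for the interface. It is unproven beyond kinase-cyclin complexes, so include a peptide-free control and check any unexplained density for bound peptide. If these fail, bind a Fab or nanobody, move the tag, trim flexible domains, or try a fast spray-based freezing device.

Judge each condition from about 500 movies, refined in 3D, before committing. Success means new outlines in 2D and density that stays resolved when turned through 90 degrees, even if the reported resolution is slightly worse.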